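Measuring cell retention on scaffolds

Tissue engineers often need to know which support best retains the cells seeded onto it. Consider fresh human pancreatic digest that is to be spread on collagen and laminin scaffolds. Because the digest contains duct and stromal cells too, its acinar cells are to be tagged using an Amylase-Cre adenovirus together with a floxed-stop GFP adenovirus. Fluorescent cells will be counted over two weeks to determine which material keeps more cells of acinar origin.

The digest should be tagged in one batch, overnight at 4°C, before it is seeded. Conventional infection at 37°C tags fewer cells because acinar cells begin losing their identity as soon as they are cultured warm. The amylase promoter weakens during delivery, and a cell may acquire both vectors yet never make enough Cre. Refrigeration holds the differentiated state without preventing adenoviral transduction. Cre is probably produced soon after rewarming, and the resulting tag no longer depends on amylase.

Begin on the day of isolation. Give the undissociated clusters two PBS washes, with five minutes to sediment, and take them up in cold, serum-free Advanced RPMI with antibiotics. For each vector, multiply the cell number by 100 and divide by the infectious titre to obtain the volume to add. Refrigerate until the next day; 4–8°C is adequate. Duration matters along with temperature, and an exposure of only a few hours may forfeit the advantage.

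Remove unbound virus by washing. Resuspend each 100 µL of settled tissue in about 10 mL of medium containing 5% fetal bovine serum, seed the scaffolds equally, and maintain them at 37°C with fresh medium every second day. Take the first count after about five days, since fluorescence develops only in the warm.

When scaffolds are not ready, the digest can wait in cold, serum-containing medium. A week of this costs only a modest part of the labelling, whereas a warm week costs most of it. Prolonged chilling damages residual islets, and necrosis sets in beyond ten days.

Plan on tagging at best about three cells in ten. The evidence is slight and does not establish the yield on scaffolds, so verify it against warm overnight infection of the same digest. Include a reporter-only sample for background and a constitutive GFP vector for delivery, and confirm early that tagged cells are acinar. Lentivirus is unsuitable for the cold step, and no benefit should be assumed for other promoters or cell types.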